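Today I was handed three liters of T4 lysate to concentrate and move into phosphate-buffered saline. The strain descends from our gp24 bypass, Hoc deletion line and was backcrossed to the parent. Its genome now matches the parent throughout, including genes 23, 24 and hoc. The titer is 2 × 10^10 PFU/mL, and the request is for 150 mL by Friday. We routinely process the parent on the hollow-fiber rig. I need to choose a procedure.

I should check what is in this strain's head today before choosing equipment. If it still lacked both gp24 and Hoc, I could not borrow the parent's yield, since such particles can lose infectivity in a hollow-fiber loop even though the membrane holds them back. I would then use a gravity size exclusion column and allow pumping only after a pilot.

The sequence settles it. Both genes are restored, and the major capsid gene is parental too, so no bypass substitution remains. These are wild-type particles, and their ancestry gives me no reason to treat them differently.

I will run the lysate on the rig at our normal settings, exchange it into saline and bring it to 150 mL. My input is 3,000 mL multiplied by the starting titer, or 6 × 10^13 PFU. As on any run, I will multiply the final titer by the final volume and divide by that input to record recovery. I can quote the parent's usual yield for planning and supply a fresh titer on Friday.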